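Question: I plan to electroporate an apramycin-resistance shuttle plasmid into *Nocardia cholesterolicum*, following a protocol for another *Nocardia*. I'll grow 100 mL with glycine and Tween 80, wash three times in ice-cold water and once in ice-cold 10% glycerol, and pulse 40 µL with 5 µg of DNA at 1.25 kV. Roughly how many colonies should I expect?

Best answer: You are carrying a handling condition from one species to another, and with it the assumption that both stay in suspension under that condition. Even close relatives can differ there. When cells stick together before a treatment meant to reach each of them, those inside probably receive less than their share.

Your borrowed condition is the cold. This species can clump heavily in ice-cold washes, which probably keeps plasmid away from many cells and makes the pulse uneven. So be prepared for a few colonies or none, even with perfectly good DNA.

Washing at room temperature gives less clumping and many more transformants, although the evidence comes from one strain and supports no exact figure. Don't ice the culture. Harvest at 2,400 × g for 10 minutes at 15 °C, then do all four washes with room-temperature solutions. Look at every resuspension, and take lumps that won't disperse as a warning. Resuspend in 0.75 mL of 10% glycerol, put the cells on ice only then, and pulse straight away.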